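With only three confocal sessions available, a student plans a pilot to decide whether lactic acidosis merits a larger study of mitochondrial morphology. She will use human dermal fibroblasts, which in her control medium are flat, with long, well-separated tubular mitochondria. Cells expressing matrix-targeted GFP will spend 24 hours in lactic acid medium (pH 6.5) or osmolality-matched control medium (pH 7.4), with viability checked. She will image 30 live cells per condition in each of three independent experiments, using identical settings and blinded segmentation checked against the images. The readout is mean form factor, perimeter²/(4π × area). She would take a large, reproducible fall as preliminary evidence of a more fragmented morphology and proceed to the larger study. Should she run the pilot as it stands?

The first thing I wonder about is the reporter, because GFP dims in acid, and a dim tubule can break into pieces when thresholded. But this GFP sits in the matrix, which should stay more alkaline than the medium, and common variants are half quenched only near pH 6. I'd expect modest dimming, and she is checking segmentation against the images, where a continuous tubule chopped up by the mask would show.

Could the geometry mislead her? In thick or crowded cells, tubules leave the focal plane or merge into blobs. Hers start flat, with well-separated mitochondria, so a two-dimensional measure suits them. Rounding severe enough to produce a large fall would be obvious in those same images, and the viability check covers dying cells.

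Then there's form factor itself. A circle scores 1, while a tubule twenty times longer than it is wide scores about 7, so there is plenty of room to fall. Swelling lowers the score too, and the number can't distinguish increased fission from reduced fusion. That would matter for a mechanistic claim, but she only wants preliminary evidence about morphology. A large shift from long tubules to shorter, rounder objects would merit the larger study even if swelling contributed.

The same goes for separating lactate from low pH. Her question is about lactic acidosis, which includes both, and osmolality is matched, so extra arms would spend scarce microscope time without changing her decision.

Finally, is there enough replication? Her real sample size is three experiments, which would be thin for a subtle effect. But thirty cells should give a reasonably stable mean each time, and she is looking for a large fall that repeats.

None of this undermines the decision she wants to make. She should run the pilot as it stands.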